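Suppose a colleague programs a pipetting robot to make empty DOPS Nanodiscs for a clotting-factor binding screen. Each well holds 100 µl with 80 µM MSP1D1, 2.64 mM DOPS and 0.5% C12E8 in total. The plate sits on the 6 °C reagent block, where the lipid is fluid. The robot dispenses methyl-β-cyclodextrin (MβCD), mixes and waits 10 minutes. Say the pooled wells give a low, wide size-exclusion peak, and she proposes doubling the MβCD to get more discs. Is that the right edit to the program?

The first edit should be to move the assembly plate to a block at 30 °C. When MβCD removes C12E8 from MSP1D1 and DOPS, cool mixtures form fewer and less uniform empty discs, even with the lipid above its phase transition. Their size-exclusion peak is lower, broader and earlier than that of a warm assembly. Her supposed peak fits that pattern, and dispensing by robot leaves the chemistry unchanged. Doubling the MβCD would work against her, because an excess lowers the yield of empty discs.

The revised program should run as follows.

1. Total the C12E8 in each well, including whatever arrives with the lipid stock. Multiply the percentage (w/v) by 18.6 to obtain mM. Her 0.5% corresponds to 9.3 mM.
2. Keep 80 µM MSP1D1 and 2.64 mM DOPS, which already give the required 33 lipids per scaffold. A workable buffer is 20 mM MES/Tris pH 6.5, 50 mM NaCl and 5 mM MgCl₂, with no glycerol.
3. Transfer the plate to the heated position and prewarm it for 5 minutes at 30 °C. This comes before the MβCD addition, so that the mixture is already warm when detergent removal begins.
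4. Dispense 9.3 µl of 100 mM MβCD into each well, giving one mole per mole of detergent. Have the robot mix each well immediately, without waiting until the whole plate is filled.
5. Hold the plate at 30 °C for 10 minutes.
6. Pool the wells and spin at 100,000 × g for 20 minutes at 4 °C.
7. Run detergent-free size exclusion at 4 °C, follow absorbance at 280 nm and collect the disc peak.

She should leave the MβCD equimolar with the detergent, add the prewarming and warm incubation to the program, and chill the samples once assembly is finished.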